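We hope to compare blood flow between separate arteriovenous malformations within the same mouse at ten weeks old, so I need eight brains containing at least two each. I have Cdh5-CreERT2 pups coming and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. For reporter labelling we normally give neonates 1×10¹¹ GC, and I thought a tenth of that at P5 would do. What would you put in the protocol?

Your labelling dose is meant to reach as many cells as possible, whereas you now want just a couple of founding events. A tenth of it could kill pups before adulthood. Even a hundredth, 1×10⁹ GC, produces something like 60 malformations.

I would write this:

1. Aim for 3×10⁷ GC per pup, using mean lesions ≈ dose/(1.6×10⁷ GC).
2. Verify that approximate, weakly established rule with your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Judge by lesion number, separation and ten-week survival.
3. For the target dose, make successive 1:100, 1:10 and 3-in-10 dilutions in PBS containing 0.001% Pluronic F-68.
4. Give anaesthetised P5 pups 10 µL retro-orbitally, plus 100 µg tamoxifen in corn oil under the skin in that session.
5. Enrol at least 18 Cre-positive pups. At a Poisson mean of 1.9, only 57% have two or more lesions, and assuming 80% survival, 8/(0.80 × 0.57) rounds up to 18. Update this from the pilot and allow extra.
6. Map each whole brain, because lesion positions are unpredictable.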